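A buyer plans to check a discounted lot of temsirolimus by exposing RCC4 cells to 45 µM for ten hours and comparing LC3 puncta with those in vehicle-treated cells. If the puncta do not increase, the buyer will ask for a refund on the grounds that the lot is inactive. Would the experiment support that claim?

Puncta at fixation equal starting puncta, plus those formed, minus those cleared. Active drug can thus leave fewer, as 40 µM temsirolimus does in RCC4 cells at 9 hours, probably through faster clearance. It follows that a missing increase cannot prove inactivity.

The expected direction must be measured. Run a trusted lot at least three times at the planned dose and time, without chloroquine, and set limits from its response. Keep the discounted lot if it meets those limits, even by lowering puncta, and abolishes phospho-S6 with total S6 unchanged.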